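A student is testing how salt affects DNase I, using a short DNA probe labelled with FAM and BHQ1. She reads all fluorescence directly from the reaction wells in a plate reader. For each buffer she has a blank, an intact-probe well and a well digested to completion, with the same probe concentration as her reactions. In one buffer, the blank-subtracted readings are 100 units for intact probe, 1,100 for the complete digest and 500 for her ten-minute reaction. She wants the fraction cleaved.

**Question 1. When does a quenching ratio measured in solution give a misleading cleavage estimate, and is this such a case?**

It misleads when it is applied to band intensities from a denaturing polyacrylamide gel. BHQ1 can lose most of its quenching during that separation, probably by chemical modification, and intact probe can end up more than half as bright as its product. The solution ratio then overcounts intact molecules and greatly understates cleavage. The size of that effect is not well established across probes, so gel users measure it with equimolar standards on the gel.

This student takes every reading in the reaction wells. Her probe never undergoes electrophoresis, and her standards share the conditions of her samples. The ordinary solution calibration is therefore correct.

**Question 2. How should she calculate the fraction cleaved?**

The blank has already been removed, so she first subtracts the intact-probe reading from the reaction reading, giving 500 − 100 = 400 units. Next she finds the increase for complete cleavage, which is 1,100 − 100 = 1,000 units. Finally, she divides the first result by the second:

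Fraction cleaved = (sample − intact)/(complete digest − intact) = 0.40.

Thus, 40% of the probe has been cut at ten minutes. This works because the well's signal is the sum of contributions from intact and cleaved molecules, and her standards supply the brightness of each. No further factor is needed.

**Question 3. What should she do to compare the salt conditions fairly?**

She should repeat the calculation with each buffer's own standards, since buffer composition can affect fluorescence and quenching. Volume, temperature and detector gain should match, and all readings should lie within the instrument's linear range. She should also confirm that the intact wells stay steady and the complete digests have stopped rising. After these routine checks, she can plot the ten-minute fractions against salt concentration.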